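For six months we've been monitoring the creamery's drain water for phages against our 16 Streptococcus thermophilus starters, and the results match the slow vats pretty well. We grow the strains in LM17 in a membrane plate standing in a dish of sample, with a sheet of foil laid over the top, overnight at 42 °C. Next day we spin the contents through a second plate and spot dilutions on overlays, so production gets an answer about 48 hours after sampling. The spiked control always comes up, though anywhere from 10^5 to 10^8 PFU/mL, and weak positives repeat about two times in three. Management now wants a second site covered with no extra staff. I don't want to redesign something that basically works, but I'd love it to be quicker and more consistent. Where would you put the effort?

I'd put the effort into sealing the enrichment plate, then into shortening the readout. Under loose foil at 42 °C, wells can lose liquid even while standing in sample, which lowers phage yield. That's a plausible source of scatter and cheap to fix. Press non-breathable adhesive PCR film onto every well rim and use a closed, humid box. Phages still diffuse in, and S. thermophilus needs no aeration. Compare this with foil for a week, using a low-level spike in the dish and recording titres and recovered volumes from edge and centre wells.

After that, I'd work in this order:

- Standardise the inoculum with frozen, single-use plates of all 16 starters. This saves daily subculturing and evens out host growth, which strongly affects phage yield. Keep the sample depth fixed and include 10 mM calcium chloride if you don't already.
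- Read the overlays earlier. With a fresh, fairly heavy inoculum, clearing is often visible after six to eight hours at 42 °C, so morning spots could give a provisional answer that afternoon. Keep the overnight reading until you know they agree.
- Spot fewer dilutions. Undiluted, 1:100 and 1:10,000 should cover screening, and both sites can share each strain's lawn. Run a full series only when clearing is doubtful or new.
- Use duplicate wells and pool them before spotting. Weak positives may reflect only one or two phages reaching a well, so two independent chances would lift detection from about two in three to nearly nine in ten.

Once the wells hold their volume, I wouldn't chase a tight control titre, because enrichment magnifies small starting differences and the result is really presence or absence. A small spike that reliably comes up tells you more. Try it in the second site's water before starting, as sanitiser residues and pH may differ.

If production needs a warning sooner still, add an acidification test in milk with filtered sample and a phage-free control. It can flag heavy contamination within a shift, while your enrichment continues to catch the low levels.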